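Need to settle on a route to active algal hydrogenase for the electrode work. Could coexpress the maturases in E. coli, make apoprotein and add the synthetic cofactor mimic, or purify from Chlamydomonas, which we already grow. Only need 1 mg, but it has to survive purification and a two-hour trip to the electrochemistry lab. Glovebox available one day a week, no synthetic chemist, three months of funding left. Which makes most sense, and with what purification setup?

I'd coexpress Strep-tagged Chlamydomonas HydA1 with the maturases in E. coli. It needs no synthesis, and a working system can give several milligrams per litre. Native purification yields very little for much more anaerobic work. The mimic route is better only if a collaborator can send you the compound now, so ask while requesting established plasmids, and keep it as your fallback.

Use BL21(DE3) ΔiscR with the Shewanella maturases. Grow 2 litres in LB with 100 mM MOPS, pH 7.4, 0.5% glucose and 2 mM ferric ammonium citrate to an OD600 of about 0.5. Move to sealed bottles, add 25 mM fumarate and 2 mM cysteine, sparge with nitrogen or argon, and induce with 0.5 mM IPTG for 16 to 20 hours at room temperature. Vent the bottles through a bubbler, and time the harvest for your glovebox morning.

Harvest in gasketed bottles filled in the box, lyse with detergent (BugBuster suits HydA1), lysozyme and nuclease, and clarify in sealed tubes. Run a 2 to 5 mL Strep-Tactin gravity column in degassed 100 mM Tris, pH 8, 150 mM NaCl and 2 mM fresh dithionite, eluting with 2.5 mM desthiobiotin (50 mM biotin for XT resin). Add the dithionite to every buffer that morning, since it decays in solution and HydA1 can lose activity faster without it, even in the box. That one column is pure enough for electrochemistry and fits in a day. Bring resin and plastics in the week before, since they release oxygen.

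Check hydrogen evolution with 10 mM methyl viologen and excess dithionite, expecting a few hundred µmol per minute per milligram. Add 10% glycerol, seal 10 to 20 µL aliquots inside gastight outer vials and freeze them. Transport them in a dry shipper and open them only in the receiving lab's box. Dithionite can interfere at the electrode, so desalt there or rinse the film.

Send an aliquot from the first active batch to test the whole journey. If you have no active lysate by week five, switch to apoprotein and a donated mimic, or ask a hydrogenase group for finished enzyme.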